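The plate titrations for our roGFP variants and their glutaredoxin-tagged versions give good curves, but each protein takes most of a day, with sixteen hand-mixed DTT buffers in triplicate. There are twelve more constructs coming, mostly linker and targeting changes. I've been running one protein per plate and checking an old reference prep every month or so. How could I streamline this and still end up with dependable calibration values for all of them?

I'd make the buffers once per run in a deep-well block and titrate several proteins per plate, with the reference on every plate. Give each construct its own fitted midpoint. An N-terminal glutaredoxin can lower it by roughly 5 to 10 mV, so tagged and untagged versions shouldn't share a value, and the effect of a new linker or targeting sequence needs measuring.

- Use eight potentials about 10 mV apart around the expected midpoint, plus fully reduced and oxidized endpoints, in duplicate. Three constructs, the reference and blanks then fit on a 96-well plate, making four plates in all.
- Mix fresh reduced and oxidized DTT to 10 mM total in degassed buffer with 1 mM EDTA at pH 7.0. Dispense by multichannel and add desalted protein to about 1 µM.
- Seal the plates, hold the temperature constant, and read at two and three hours, continuing until the values stop moving. Untagged or slow variants may need longer.
- Fit each construct with its own endpoints and intensity correction, then repeat on another day with fresh buffers, which tells you more than a third well.

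Try the short format on two proteins you've already measured, ideally a tagged and untagged pair. Keep the full titration for anything with an odd slope or repeats more than about 5 mV apart. A reproducible shift from the parent can simply be that construct's value. Freeze the reference in single-use aliquots, so any drift points to the buffers rather than an aging prep.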